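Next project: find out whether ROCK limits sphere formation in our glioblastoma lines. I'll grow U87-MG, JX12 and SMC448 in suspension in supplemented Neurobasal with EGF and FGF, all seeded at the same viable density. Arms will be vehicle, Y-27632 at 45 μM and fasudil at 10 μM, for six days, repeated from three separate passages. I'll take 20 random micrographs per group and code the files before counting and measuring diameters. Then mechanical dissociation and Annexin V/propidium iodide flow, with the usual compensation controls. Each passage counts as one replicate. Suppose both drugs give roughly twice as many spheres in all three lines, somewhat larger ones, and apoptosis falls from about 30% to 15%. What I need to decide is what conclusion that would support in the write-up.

Attribution to ROCK depends on drug selectivity. Y-27632 at 45 μM can inhibit related kinases such as PKN2, and fasudil also affects PKA and other relatives. To overturn the interpretation, however, off-target activity would have to produce most of a similar response to two structurally different compounds in three lines. Their targets overlap somewhat, so this is possible, but both doses should inhibit cellular ROCK, and improved survival after detachment is a well-established consequence of doing so. ROCK is much the likelier explanation.

Sphere counts in bulk suspension also reflect aggregation. Simple clumping would tend to give fewer, larger spheres, whereas here both number and size rise while apoptosis falls. Some of the Annexin V difference could reflect protection during the final dissociation, but that could not explain spheres photographed beforehand.

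The results would support the conclusion that pharmacological ROCK inhibition roughly doubles sphere formation in these three lines, with larger spheres and less apoptosis, consistent with ROCK limiting sphere formation at least partly through cell survival. The write-up can say this as the experiment stands. Claims about a particular isoform or increased stem-cell self-renewal would require knockdown or clonal serial assays, respectively.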